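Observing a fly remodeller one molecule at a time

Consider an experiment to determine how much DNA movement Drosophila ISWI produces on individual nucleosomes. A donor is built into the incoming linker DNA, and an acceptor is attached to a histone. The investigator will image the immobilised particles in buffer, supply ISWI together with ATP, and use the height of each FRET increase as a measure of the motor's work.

A hasty estimate would count any effect of binding as motor action. Human CHD4 on Widom 601 nucleosomes yields about half its FRET rise without ATP, resetting similarly often, and an internal entry-side AF555 impairs sliding. These effects are not established for ISWI, and laboratories' findings differ, so examine the system directly. Compare sliding of labelled and unlabelled nucleosomes on one stained native gel, where a reproducible deficit reveals interference. Then record ISWI alone, with non-hydrolysable AMP-PNP and with ATP. Assign to hydrolysis only the increase exceeding both controls.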